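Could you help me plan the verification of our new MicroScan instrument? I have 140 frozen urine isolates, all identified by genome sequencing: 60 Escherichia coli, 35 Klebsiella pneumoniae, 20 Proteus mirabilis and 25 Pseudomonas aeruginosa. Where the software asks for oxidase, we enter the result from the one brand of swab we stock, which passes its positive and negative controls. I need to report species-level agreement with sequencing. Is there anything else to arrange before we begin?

You can go ahead with the swabs you have. A separately entered oxidase result needs extra verification when the isolates may include Stenotrophomonas maltophilia. That species can read positive with one product and negative with another, and the positive entry alone can make MicroScan report a different non-fermenter. In that setting, you would check two products on several confirmed isolates of the species.

Your sequencing shows that the collection contains no S. maltophilia. The three enteric species are plainly oxidase negative and P. aeruginosa is plainly positive, so the standard controls represent your material well. An ordinary verification will do.

1. Write down your acceptance criterion and scoring rules first. Count an identification as correct at high probability when it matches sequencing at 85% or more, and tally low-probability calls separately.
2. Subculture the frozen stocks as the panel instructions require, and work from pure overnight growth. Code the isolates so that the operator cannot see their reference names.
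3. Run the manufacturer's panel quality control strains. Check the swabs with P. aeruginosa and E. coli controls, and note all lot numbers.
4. Inoculate and incubate the panels as directed, with a purity plate for each. Read oxidase from blood agar at the specified time, and enter what you observe.
5. Divide the number of correct first-run identifications by 140 and give a 95% Wilson confidence interval. Show the counts for each species too, since E. coli contributes most to the total.
6. Investigate disagreements by checking labels, purity, inoculum and data entry, then repeat the panel if needed. Keep repeat results apart from the first-run figure.

What matters most here is pure cultures, blinded reading and scoring rules fixed in advance. State in your report that the agreement applies to these four species, because this collection cannot tell you how the system performs with others.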